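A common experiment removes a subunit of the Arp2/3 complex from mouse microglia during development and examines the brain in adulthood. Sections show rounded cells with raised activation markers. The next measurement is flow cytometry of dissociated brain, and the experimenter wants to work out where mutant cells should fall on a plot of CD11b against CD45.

Each axis measures one protein, and neither measures reactivity itself. Inflammation often raises both, but activation genes can rise while identity markers fall. Reactive histology therefore implies no CD45 increase. After developmental Arp2/3 loss, CD11b can drop sharply in only some cells, so one cloud becomes two, both CD45-low. It follows that a control-derived gate can miss many microglia. Inspect the whole CD11b range among live, single CD45-low cells, gate each population present, and report low/(low + high) per mouse. Evidence for this split is limited, so measure both markers yourself.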